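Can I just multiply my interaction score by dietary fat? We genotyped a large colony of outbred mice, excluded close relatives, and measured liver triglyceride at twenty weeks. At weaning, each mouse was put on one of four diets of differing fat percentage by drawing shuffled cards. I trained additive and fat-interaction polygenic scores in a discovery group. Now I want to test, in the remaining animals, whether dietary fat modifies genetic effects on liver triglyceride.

Exposure values arise either from an animal's own biology or from outside assignment. A heritable exposure, such as freely chosen fat intake, can contain a gene-by-outcome term, making your product detect an interaction that runs the opposite way. That calls for substituting the exposure's polygenic score and testing both directions.

Your shuffled cards fixed fat percentage, so neither genotype nor liver could affect it. Go ahead and regress triglyceride on both scores, fat percentage, the interaction score times fat percentage, and covariates. Use robust standard errors, because spread may differ between diets.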